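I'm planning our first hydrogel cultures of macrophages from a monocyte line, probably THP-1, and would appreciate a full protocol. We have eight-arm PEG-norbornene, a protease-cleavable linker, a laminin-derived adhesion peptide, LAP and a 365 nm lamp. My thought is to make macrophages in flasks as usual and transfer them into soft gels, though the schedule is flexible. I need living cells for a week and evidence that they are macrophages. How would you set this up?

I would reverse your order and differentiate inside the gel. THP-1 macrophages made on plastic can survive poorly in this kind of matrix, whereas cells that go in as monocytes stay highly viable and acquire macrophage markers with PMA. Lifting may injure macrophages, or they may be more vulnerable to radicals during curing.

1. Prepare precursor with 7 mM norbornene groups, 5 mM linker thiols, 2 mM adhesion peptide and 2 mM LAP, containing monocytes at 5 million/mL. Make enough for staining and flow cytometry gels.
2. Expose it to 365 nm light at 10 mW/cm² for 2 minutes.
3. Keep each gel for 72 hours in 500 µL of RPMI culture medium containing 200 nM PMA. Omit PMA from a control set. Wash twice before any stimulation.
4. Run live/dead stains on days 1, 3 and 7.
5. Digest four gels in 1 mL of 300 U/mL collagenase at 37°C for no more than 30 minutes, and spin at 150 × g for 5 minutes.
6. Measure CD11b and CD68 by flow cytometry, alongside the untreated controls and macrophages from plastic.

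Not every lab sees the same survival, so test it during your first run. Cast about three gels by your route and three by mine, reading viability beforehand and on days 1 and 3. Return some harvested macrophages to plastic too. If those also die, work on the harvest or PMA treatment. If both sets of gels fail, look at the formulation and cure.

Your original route is fine if its macrophages survive and function well. Should a later project require that route, and the cells die only in the gel, try other adhesion ligands or curing conditions first, although neither is a proven fix. For this project, start with monocytes and add PMA after casting.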